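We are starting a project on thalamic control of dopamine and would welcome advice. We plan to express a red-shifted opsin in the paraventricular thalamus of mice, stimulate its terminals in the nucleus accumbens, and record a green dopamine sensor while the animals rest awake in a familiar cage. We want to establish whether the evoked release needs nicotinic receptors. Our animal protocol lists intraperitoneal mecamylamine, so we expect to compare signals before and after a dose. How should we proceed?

Your only test pairs direct optogenetic drive with a systemic blocker, which would make an unchanged signal hard to interpret. For frontal terminals in the dorsomedial striatum of awake mice, 10 mg/kg mecamylamine by injection leaves evoked dopamine essentially intact, although infusion at the fiber removes about 60%. The injection probably misses a nicotinic component there, despite cutting visually evoked dopamine by over half. Your input and region are different, so treat this as a risk to check, without assuming the same effect size.

1. Add intracranial infusion to your animal protocol, and implant optofluid cannulas from the outset. They let you illuminate, record and apply drug at a single accumbens site.
2. Run the injection against vehicle if you wish. A decrease shows drug sensitivity somewhere in the animal. If nothing changes, withhold judgment until you have infused.
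3. Start from the complete dorsomedial procedure. Its baseline lasts 7.5 minutes, with stimuli 30 seconds apart. If your opsin is ChrimsonR, give 10 ms pulses of 625 nm light at 5.5 mW, singly or in 20 Hz trains of three or ten.
4. Infuse mecamylamine at 0.06 µL/min from a 2 µg/µL solution, and begin the second recording after it has been running for about 10 minutes.
5. Match this with saline sessions in the same animals. Calculate the response during retesting divided by baseline, and compare that ratio between treatments.
6. If mecamylamine reduces release, try an unrelated antagonist such as DHβE. Losses beyond saline with both favor a nicotinic component, whereas a loss with mecamylamine alone could be off target.
7. If release persists, see whether infusion reduces a sensory dopamine response at your site. That would confirm arrival of the drug, though not a full block.

File the amendment before scheduling surgery, and make local drug versus saline your primary comparison.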